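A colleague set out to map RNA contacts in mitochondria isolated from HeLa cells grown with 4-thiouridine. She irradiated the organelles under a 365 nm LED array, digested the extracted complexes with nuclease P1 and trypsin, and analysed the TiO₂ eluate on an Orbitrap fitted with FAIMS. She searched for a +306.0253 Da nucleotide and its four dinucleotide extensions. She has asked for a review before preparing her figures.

The search should be repeated, because it lacks what may be the sample's most common adduct. Her list follows logically from P1 leaving 5′-monophosphates. However, this preparation can also yield one nucleotide with two phosphates, and none of her five masses matches it. Nothing in the output would flag that loss.

First, she should add 4-thio-UMP − H₂S + HPO₃ (C9H12N2O11P2, +385.9916 Da) while retaining +306.0253 Da. This change matters more than any of the tuning below.

Second, she should explore variants carrying additional HPO₃ (+79.9663 Da) or retained H₂S (+33.9877 Da), together with her C, U, A and G extensions (+611.0666, +612.0506, +635.0778 and +651.0727 Da). Those without credible spectra should be dropped to limit false matches.

Third, the adducts should be allowed to fragment. She can compare remnant lists drawn from the intact adduct, its phosphate-loss products, the +94.0167 Da base and complete loss, taking whichever yields the most matches at 1% false discovery rate.

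Fourth, every residue should be eligible, with at least two missed cleavages, because crosslinks obstruct trypsin, especially at lysine and arginine.

Fifth, she should keep protein phosphorylation switched off but examine the new assignments. The same precursor mass fits a phosphopeptide with a monophosphate adduct, so each site needs several ions showing that its peptide's serines, threonines and tyrosines are unphosphorylated.

Sixth, a parallel preparation should receive lambda phosphatase, which strips protein phosphates and largely spares nucleotides. A separate search must show that ordinary phosphopeptides were depleted. Surviving diphosphate matches then support the class as nucleotide-bound, while vanishing matches implicate phosphopeptides.

Her figures should include the adduct distribution. The diphosphate's origin is unsettled, and its prevalence in yeast may not carry over to human mitochondria.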